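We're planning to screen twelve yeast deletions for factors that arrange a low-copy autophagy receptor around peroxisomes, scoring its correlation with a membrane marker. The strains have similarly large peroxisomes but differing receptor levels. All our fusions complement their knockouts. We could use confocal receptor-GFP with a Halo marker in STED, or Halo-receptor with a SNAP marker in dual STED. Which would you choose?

Tags that disable the proteins would be the obvious fear, but complementation answers it. Look instead at the fact that your candidates differ in a background property that can affect their scores. A screen like that tends to select for the background property along with the one you want. When silencing hairpins are ranked on a long fluorescent reporter, good ones aimed far from the fluorescent gene can look mediocre, possibly because translation continues after a distant cut.

Receptor level could handicap your strains as distance handicaps those hairpins. With incomplete labelling and few photons per STED spot, the poorest expressers would probably give largely random profiles and low correlations. Your hit list could fill with genes that merely sustain receptor production.

Choose your first option. A scarce receptor's STED signal can reveal its whereabouts and still be too thin for profile analysis. Halo labels more densely than SNAP, so spend it on the marker, with silicon rhodamine and STED to give a traceable outline. Acquire GFP confocally before the STED frame, check alignment, and sample both along that outline. The evidence for this pairing is limited, so try the dimmest strain first. Then compare each hit with wild-type peroxisomes of similar receptor intensity before calling it an arrangement defect.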